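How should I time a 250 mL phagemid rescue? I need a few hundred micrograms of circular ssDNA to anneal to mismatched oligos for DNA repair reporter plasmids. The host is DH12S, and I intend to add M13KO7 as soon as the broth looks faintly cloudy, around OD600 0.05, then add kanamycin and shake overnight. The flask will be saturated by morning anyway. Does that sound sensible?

Wait until all 250 mL reaches about OD600 0.6, infect at a multiplicity of 3–5, and select overnight without diluting. Whether the helper lags behind cell division or sparse cells tolerate infection and kanamycin badly, your timing gives several-fold less ssDNA, however saturated the flask becomes. Extra helper won't raise the yield, and dilution after infection can wipe it out. Not every lab sees this, so first infect duplicate 20 mL cultures at 0.05 and 0.6 and compare ssDNA from equal supernatant volumes on a gel. Keep your timing if they match; otherwise, use the better one.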